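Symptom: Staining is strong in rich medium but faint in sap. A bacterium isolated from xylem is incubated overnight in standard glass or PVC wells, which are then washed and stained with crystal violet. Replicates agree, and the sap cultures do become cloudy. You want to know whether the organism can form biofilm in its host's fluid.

Most people add cells or incubate longer, but neither supplies the missing cellulose-rich vessel wall. Test the surface first. Cover glass with aqueous carboxymethyl cellulose–dopamine conjugate (20 mg/mL, plus 20 µL of 1 M NaOH per mL), leave overnight at 37°C, and rinse three times. Compare stained area in sap on coated and bare glass, each with cell-free blanks because the coating may bind dye. Coverage can rise severalfold, exposing a false negative. Evidence is limited and does not extend to PVC, so verify your own strain and material.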